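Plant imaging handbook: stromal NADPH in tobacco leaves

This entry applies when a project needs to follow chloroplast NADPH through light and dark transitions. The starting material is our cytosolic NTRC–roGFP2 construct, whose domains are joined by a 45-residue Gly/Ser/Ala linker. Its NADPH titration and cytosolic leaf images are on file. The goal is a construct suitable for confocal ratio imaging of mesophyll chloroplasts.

1. Shorten the linker to 30 residues. Simply adding a transit peptide to the stock construct can leave chloroplasts without sensor, whereas the shorter fusion accumulates there and senses NADPH equally well.

2. Join the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, the linker and roGFP2, in that order. This peptide suffices, and alternatives are untested.

3. Build the 45-residue version with the same peptide. Evidence for shortening is limited to one sensor and two linkers, so check the pair in your leaves.

4. Compare both with chlorophyll autofluorescence. Cytosolic signal indicates a targeting problem, but missing signal could also reflect poor expression or degradation.

5. Confirm sensing with NADPH and purified dimer, since the monomer is unresponsive. In leaves, perturb NADPH supply alongside a same-linker control with all four active-site cysteines changed to serines. Dithiothreitol and peroxide affect even this control, so they prove nothing about sensing.

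6. Calibrate the 405/488 nm ratio by full reduction and oxidation within chloroplasts, and include time-matched untreated leaves to reveal drift.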